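Hearing researchers delivering a gene under the neuronal synapsin promoter would expect only neurons to express it. In the newborn gerbil cochlea, most inner hair cells can do so too, possibly because the local dose is high. A label's specificity holds only as far as it has been examined.

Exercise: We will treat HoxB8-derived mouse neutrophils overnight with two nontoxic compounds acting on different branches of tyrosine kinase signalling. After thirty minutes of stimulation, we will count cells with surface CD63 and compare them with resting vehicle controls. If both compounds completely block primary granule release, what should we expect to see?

Solution: Predicting two baseline readings assumes an exclusive label, whereas any second source keeps contributing when the first is silenced. Read CD63 for the promoter, granules for neurons, and other vesicles for hair cells. One compound might reach baseline while the other looks only half effective. Such pathway-dependent gaps can occur, probably through those vesicles, although evidence is too sparse to predict their size. Kinase disruption can additionally lower resting CD63, exaggerating inhibition.

Equal blockers therefore needn't look equal, and comparing them requires released cargo. Set up unstimulated and stimulated wells for each compound and vehicle. Chill, spin and measure supernatant myeloperoxidase by ELISA in at least three experiments. A complete blocker should show no rise over its own baseline, whatever CD63 does.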